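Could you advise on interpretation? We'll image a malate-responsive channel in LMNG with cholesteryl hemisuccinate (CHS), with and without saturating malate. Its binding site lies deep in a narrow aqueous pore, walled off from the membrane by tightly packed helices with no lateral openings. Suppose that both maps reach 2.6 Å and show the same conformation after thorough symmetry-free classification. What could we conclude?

Resolution is the usual objection, but 2.6 Å should reveal even side-chain rearrangements.

Your samples do share a locally concentrated additive, and such ingredients can mask a ligand by taking its site. They have to reach that site, though. In a channel with side openings, CHS can anchor its sterol in one and put its succinate on the malate-binding arginines, probably trapping lipid-plugged states. Your continuous pore wall offers neither the berth nor the route.

The ordinary reading therefore stands. Report that malate produces no detectable conformational change in this detergent preparation at zero voltage. Keep your purification, and go on to bilayers and voltage to look for the activated state.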